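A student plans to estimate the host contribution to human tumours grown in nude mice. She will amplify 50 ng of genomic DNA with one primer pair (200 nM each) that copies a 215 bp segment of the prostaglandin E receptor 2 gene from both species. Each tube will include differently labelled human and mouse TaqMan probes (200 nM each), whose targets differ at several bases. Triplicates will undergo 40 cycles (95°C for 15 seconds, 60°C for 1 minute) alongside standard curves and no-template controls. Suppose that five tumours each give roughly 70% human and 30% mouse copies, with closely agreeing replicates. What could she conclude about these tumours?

She could conclude that all five tumours contain a substantial and similar host contribution, with about 30% of the copies of this gene in the sampled tissue coming from the mouse and about 70% from the human tumour cells.

The assay suits this comparison because one primer pair amplifies the same length of sequence from both species in the same tube. Differences in DNA input or pipetting therefore affect both targets together, and the standard curves convert each probe's signal into a quantity. An input of 50 ng contains roughly 15,000 haploid genomes, so even the mouse share amounts to thousands of copies, well above the range where random sampling matters.

Since the two sequences are similar, it is natural to wonder whether the mouse signal could come from the mouse probe binding human product. However, several mismatches within a short probe greatly lower its melting temperature, so at 60°C it should rarely stay bound long enough to be cleaved. To mimic 30% mouse DNA, it would have to report the wrong target with an amplification curve only about one cycle behind the correct one. That is implausible with these differences, and it would be conspicuous in the wrong colour channel of a human-only standard. The same reasoning applies to the human probe. With clean no-template controls, both signals can be taken as real.

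The mouse DNA most likely comes from fibroblasts, blood vessels and infiltrating immune cells, since nude mice lack mature T cells but retain macrophages and other leukocytes. If the human cells carry two copies of the gene, as the mouse cells do, the result corresponds to about three host cells in every ten nucleated cells. The close replicates show that the measurement is precise, and the agreement across five tumours suggests that this host share is typical of the model under these conditions.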